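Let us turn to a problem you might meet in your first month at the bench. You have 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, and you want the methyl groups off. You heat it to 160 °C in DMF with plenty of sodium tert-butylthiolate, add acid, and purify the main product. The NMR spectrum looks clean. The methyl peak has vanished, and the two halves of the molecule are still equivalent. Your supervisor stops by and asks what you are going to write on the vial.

Most of you are choosing between the dithiol and the disulfide. Both answers contain two sulfurs, but which observation told you that two are left? None did. This treatment can expel one sulfur and give the dibenzothiophene as the main product, and here that should be your first candidate. All three compounds are symmetrical, and all three lack methyl groups. Even a missing SH peak leaves two possibilities.

So count the sulfurs first. Obtain a high-resolution mass spectrum with gentle ionization, and subtract the product's neutral mass from the starting mass. A loss of 28.031 means dithiol, 30.047 means disulfide, and 62.019 means dibenzothiophene. If sulfur could have fallen off inside the instrument, get a sulfur analysis too.

Your NMR spectrum offers an early clue. Closing the ring flattens the core and turns the protons beside the central bond into deshielded bay protons. Look for a finely split signal beyond δ 8, and compare it with similarly substituted compounds.

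We have little evidence on how general this reaction is, and its mechanism is unsettled. Measure the mass, and then label the vial.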